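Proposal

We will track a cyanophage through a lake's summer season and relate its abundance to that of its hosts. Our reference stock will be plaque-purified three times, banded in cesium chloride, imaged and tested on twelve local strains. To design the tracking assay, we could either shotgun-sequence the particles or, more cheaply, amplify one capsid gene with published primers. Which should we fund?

Review

The cheaper option assumes that one density and one shape mean one entity. Checks on shared properties merge whatever shares them. Analysts meet this with microcystin isomers, which can agree in mass, retention time and routine fragments, so that several compounds are reported as one.

If your band holds two phages, the primers might amplify only one. You could then track it against hosts that belong to the other, and misread the season's ecology.

Distinct cyanophages with matching morphology can come through three pickings and a gradient together, and recur in individual plaques. Why, and how commonly, is unknown.

Fund the shotgun run, using nuclease-treated particles from the assayed stock. Assemble de novo and keep every viral contig. Should several genomes appear, design primers for each, screen fresh single-plaque lysates, and resequence and retest any with one marker. Until you know its contents, describe the susceptible strains as hosts of the stock.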